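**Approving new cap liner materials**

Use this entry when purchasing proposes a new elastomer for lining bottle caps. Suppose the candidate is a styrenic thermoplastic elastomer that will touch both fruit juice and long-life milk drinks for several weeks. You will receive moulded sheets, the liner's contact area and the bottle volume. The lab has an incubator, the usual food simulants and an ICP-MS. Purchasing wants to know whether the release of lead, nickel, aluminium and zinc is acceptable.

Test the material in both 3% acetic acid and 50% ethanol, and judge each element by its higher result. Acid is the customary worst case for metals, but over ten days at 40 °C some elastomers release far more lead or nickel into ethanol. For lead, the gap can exceed a hundredfold and turn a clear pass into a failure.

1. Cut separate duplicate pieces for each liquid. Acid is still needed because it is usually worse for zinc and aluminium, and in some formulations for lead and nickel. Water and 10% ethanol can be omitted.
2. Immerse the pieces fully in polypropylene tubes at 2 mL per cm². Count the cut edges, since they are exposed too.
3. Carry elastomer-free blanks of both liquids through every step to reveal background metal.
4. Hold at 40 °C for ten days. The 24-hour test is only for contact lasting up to a day, as lead in ethanol can be unquantifiable then and still fail at day ten.
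5. Recover the liquid and add ruthenium as an internal standard to track signal changes. Dilute tenfold with 3.5% nitric acid containing 200 μg/L gold.
6. Sonicate the ethanol samples at 70 °C for 90 minutes, then replace the lost volume with 3.5% nitric acid. Measure all samples by ICP-MS and correct for dilution.
7. Inspect lead and nickel in the blanks and duplicates. If blanks are raised or duplicates disagree, find the source and repeat.
8. Scale to the bottle, assuming equal release per unit area. Multiply each concentration by the area/volume in use and divide by the test's 0.5 cm²/mL.
9. Compare each element's higher value with the benchmarks borrowed from plastics and metals: 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc. Pass the liner for metals only if all four comply.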